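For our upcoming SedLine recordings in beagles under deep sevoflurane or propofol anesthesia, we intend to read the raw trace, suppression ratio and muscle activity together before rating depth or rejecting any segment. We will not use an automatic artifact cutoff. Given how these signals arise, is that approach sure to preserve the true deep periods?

Deep anesthesia suppresses cortical activity, which flattens the trace and raises the suppression ratio. SedLine may flag that flat signal or leave it unflagged. Movement also produces flags, typically with high muscle activity. Artifact percentage therefore cannot separate the two states, while your three signals help distinguish them.

Your approach thus prevents losing deep periods merely because they are flagged. It cannot guarantee every segment, since electrodes can fail at any depth. Check contact, exclude confirmed faults, and keep suppressed segments with quiet muscles under either drug.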